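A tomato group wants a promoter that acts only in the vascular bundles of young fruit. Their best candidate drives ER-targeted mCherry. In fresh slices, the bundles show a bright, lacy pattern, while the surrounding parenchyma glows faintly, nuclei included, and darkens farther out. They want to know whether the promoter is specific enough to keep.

The glowing nuclei matter, because ER-confined protein leaves the nuclear interior dark. Any mCherry that misses the ER, however, can enter nuclei and cross plasmodesmata. A strictly vascular promoter could therefore produce this gradient in every line, so brightness cannot define its domain.

Take thin confocal sections through parenchyma nuclei, exposing for those cells. Count ER networks with dark nuclei as expression, and treat filled nuclei and cytoplasm as probable import, without excluding weak transcription. The evidence comes from Arabidopsis roots, so check with RNA in situ hybridization before rejecting this candidate.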